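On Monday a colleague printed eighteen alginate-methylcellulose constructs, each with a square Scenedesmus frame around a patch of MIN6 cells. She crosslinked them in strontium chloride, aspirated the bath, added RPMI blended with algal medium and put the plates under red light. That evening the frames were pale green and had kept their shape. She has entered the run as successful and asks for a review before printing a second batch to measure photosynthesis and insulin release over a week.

Monday's appearance cannot show that the run succeeded. Scenedesmus transferred directly from strontium to RPMI-based medium can look normal and then die over the following days. The essential change is five minutes in the algae's own TRIS-phosphate (TP) medium straight after crosslinking. She should run the second batch as follows.

1. Make TP with 0.75 g/L sodium nitrate in place of ammonium chloride, which harms mammalian cells.
2. Blend three parts RPMI with one part TP, keeping serum, supplements and algal trace elements at full strength. Use 100 µg/mL ampicillin, because penicillin/streptomycin harms the algae.
3. Print each frame close to its patch with minimal contact, and crosslink for ten minutes in 70 mM SrCl₂.
4. Aspirate the bath and at once cover the entire construct with TP. Leave it for five minutes by the timer, as adding TP and drawing it straight off achieves little. Fear of strontium phosphate deposits is no reason to omit this, since RPMI contains more phosphate than TP does.
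5. Exchange the TP for the blend. Incubate at 37 °C and 5% CO₂ under 590–660 nm light at about 100 µmol photons/m²/s. Continuous white light can kill most beta cells within a day.

The benefit is established for only one strain, and its mechanism is unknown. She should therefore include unsoaked constructs and algal frames kept in TP. On days one, four and seven, she should record greening and measure Y(II) = (Fm′ − F)/Fm′, where F is steady chlorophyll fluorescence in the light and Fm′ is the peak during a saturating pulse. Soaked frames may take four to seven days to catch up, so a low early yield calls for a dissolved oxygen reading before anything is discarded.

Finally, she should check MIN6 viability with and without the soak. An acceptable insulin stimulation index can conceal the loss of most cells.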